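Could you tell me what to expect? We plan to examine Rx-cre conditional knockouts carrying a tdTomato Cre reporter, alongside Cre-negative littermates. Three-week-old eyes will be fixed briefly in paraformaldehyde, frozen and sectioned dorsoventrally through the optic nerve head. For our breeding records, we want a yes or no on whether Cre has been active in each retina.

Most people would worry about losing fluorescence, but tdTomato survives brief paraformaldehyde fixation and freezing well.

More interesting is that you are sampling one plane of a tissue that your tool may cover unevenly. Untouched cells dilute any measurement that assumes every cell was changed. Rx-cre can recombine completely in nasal retina and patchily elsewhere, so dorsoventral counts can understate a knockout's cell loss. Such counts call for separate nasal sampling and staining survivors for the target protein.

You, however, are asking only whether recombination happened. A patch of red cells answers that as well as a solid sheet does. Expect red retinal cells, possibly with gaps, wherever Cre has worked, and essentially none in the Cre-negative littermates. Cut dorsoventrally as planned and record yes or no.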